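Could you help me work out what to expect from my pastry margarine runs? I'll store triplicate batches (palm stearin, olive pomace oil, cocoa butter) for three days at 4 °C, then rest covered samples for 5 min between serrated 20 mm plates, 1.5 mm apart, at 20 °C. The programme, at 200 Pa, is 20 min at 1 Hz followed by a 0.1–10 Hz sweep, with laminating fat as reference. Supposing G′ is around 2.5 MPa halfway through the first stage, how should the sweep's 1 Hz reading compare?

The stiffness you measure comes from the fat crystal network, so it helps to follow that from the fridge onwards. Three days at 4 °C builds a network of palm stearin and cocoa butter crystals holding the liquid oil. On warming to 20 °C, some of that solid dissolves. Heat crosses a 1.5 mm layer in roughly tens of seconds, so most of this loss should occur during the rest and early oscillation. Loading also breaks some crystal contacts, which rebuild quickly at first and then more slowly. Your halfway reading comes 15 minutes after loading, when both changes should have largely settled. Slow recrystallisation could add some drift, but a large change over the next 10 to 20 minutes is unlikely.

Next, the oscillation could itself break the network if 200 Pa lay beyond the linear range. However, the strain is approximately 200 Pa divided by 2.5 MPa, or 0.008%. Plastic fats typically remain linear to roughly 0.01–0.1%, and laminating fats yield at stresses of the order of kilopascals. Your sample would probably need to be several times softer for appreciable damage to accumulate. The modulus falls only modestly at 0.1 Hz, so the slow end of the sweep should do no real harm either.

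Finally, the deformation has to pass from the plates into the sample. The serrations limit slip on any oil film, the cover limits water loss, and so small a strain should expel very little oil. Any error from the effective gap or instrument compliance is shared by both readings.

You should therefore expect the sweep to give about 2.5 MPa at 1 Hz, essentially matching the first stage, because the sample, temperature, stress and frequency are the same. If G′ is still creeping slightly at halfway, the sweep value will lie closest to the reading at the end of the 20 minutes.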